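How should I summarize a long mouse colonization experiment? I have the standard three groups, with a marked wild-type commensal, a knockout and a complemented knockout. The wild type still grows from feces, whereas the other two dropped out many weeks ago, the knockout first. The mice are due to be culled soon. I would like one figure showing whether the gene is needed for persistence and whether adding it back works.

Fecal colonies come only from bacteria shed into the pellet you happened to collect. Residents can escape detection this way for months, so your knockout may survive regionally, and your complement may reach wild-type levels internally.

Build the figure from necropsy samples. From every mouse, negatives included, plate final feces and separate, weighed, homogenized contents of the proximal small intestine, ileum, cecum and colon on selective medium. Plot CFU/g by site and strain, marking detection limits. How often feces mislead is poorly known, and these paired samples will tell you for your strains.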